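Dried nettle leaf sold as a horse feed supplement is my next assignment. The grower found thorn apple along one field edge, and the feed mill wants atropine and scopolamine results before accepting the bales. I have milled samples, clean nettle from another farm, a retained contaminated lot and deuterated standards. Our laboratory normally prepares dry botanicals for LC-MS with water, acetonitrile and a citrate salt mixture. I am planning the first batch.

Where would these compounds end up in our normal tube? Citrate sets the pH at about 5 to 5.5, at least two units below the pKa of either base, so more than 99% of each is ionized. They would probably favor the bottom layer, which goes to waste. In spiked tea, hydration lowers the signal considerably, and I should expect the same risk in nettle. I will therefore begin without water.

After adding deuterated standards to 2.5 g of dry leaf, I will pour in 20 mL of acetonitrile, vortex for a minute, and give it a full half hour on the shaker. Next comes about 1.6 g of salts, made of four parts magnesium sulfate, one part sodium chloride, one part trisodium citrate and half a part disodium citrate. Another minute of vortexing and five minutes at about 3,600 × g will settle the solids.

For cleanup, 6 mL goes onto 900 mg of magnesium sulfate with 150 mg of primary secondary amine sorbent. Once that is mixed and centrifuged, I will evaporate 5 mL at 40 °C under nitrogen, redissolve in 250 µL of methanol, filter and inject.

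Support for this approach is modest and comes from green tea, so nettle needs its own check. Holding the acetonitrile volume constant, I will process clean leaf wet and dry, spiking some portions at the start and others at the end. The early spike's raw area divided by the late spike's gives recovery. The late spike's area divided by a matching solvent standard's reveals suppression. I must avoid judging by deuterium-corrected values, since analyte and standard disappear together.

Real thorn apple fragments may also resist dry acetonitrile. I will test that on the retained lot, using acidified aqueous methanol as the benchmark. Water goes into my procedure only if these checks show that it helps.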